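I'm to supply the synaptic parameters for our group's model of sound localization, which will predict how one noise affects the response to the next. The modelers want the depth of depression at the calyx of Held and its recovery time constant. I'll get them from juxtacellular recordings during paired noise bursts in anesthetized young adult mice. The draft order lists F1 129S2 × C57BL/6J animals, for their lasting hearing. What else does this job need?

Ordinarily I'd take the good-hearing hybrids and average every cell, but these fast-firing synapses barely depress, so I'd be fitting recovery from almost nothing. The model would inherit an unreliable time constant.

Young C57BL/6J mice can still hear normally, so I'll order those and confirm their hearing. Even there, averaging would blur the roughly 40% loss in cells firing spontaneously below 20 Hz. I'll normalize EPSP rate of rise to its pre-sound value, fit one exponential across gaps, and give the modelers separate parameters for cells below and above 20 Hz.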